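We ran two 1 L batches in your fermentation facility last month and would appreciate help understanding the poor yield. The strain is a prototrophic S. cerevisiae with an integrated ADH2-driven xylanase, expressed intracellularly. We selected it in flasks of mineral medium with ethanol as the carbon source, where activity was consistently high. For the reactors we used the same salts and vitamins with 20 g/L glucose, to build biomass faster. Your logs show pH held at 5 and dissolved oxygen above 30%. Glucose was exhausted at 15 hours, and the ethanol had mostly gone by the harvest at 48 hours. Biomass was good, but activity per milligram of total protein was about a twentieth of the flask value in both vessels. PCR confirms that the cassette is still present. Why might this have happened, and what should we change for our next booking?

The likeliest cause is that ADH2 never induced strongly. It is strong in cells grown on ethanol, but in minimal medium it can stay weak while cells consume their own ethanol after glucose, enough to explain your gap. The reason is uncertain, though limited protein synthesis after the shift may handicap promoters that start late. Enzyme loss as carbon ran out, or in the lysate, may also contribute.

Before booking, process reactor and flask pellets together, cold and with protease inhibitors, checking breakage under the microscope because stationary cells resist lysis. Assay a mixture of the two lysates too, since less activity than expected suggests proteases or an inhibitor.

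Then run glucose and ethanol flasks side by side, measuring activity and both substrates at glucose exhaustion and about every six hours afterwards. A peak followed by a fall calls for an earlier harvest. If activity stays low, as I expect, check the transcript: little mRNA indicates poor induction, while plenty points to translation or protein stability. Include a reactor isolate on ethanol, as PCR does not prove the cassette still works.

For the next booking, I would run one vessel on ethanol alone, matching your flasks. Start the other on 10 g/L glucose, then feed ethanol to hold roughly 5 to 10 g/L. Keep your pH and oxygen settings, cool the exhaust condenser, and harvest while ethanol remains.

To keep a plain glucose batch, switch to a promoter that rises across the shift: try SSA1 for a 48 hour harvest, or HXT7 for about 24 hours. Compare their xylanase yields with ADH2 in buffered glucose flasks first, including an early sample because stress can make SSA1 leaky.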